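How much does passing a checkpoint promise? I've been reading about pancreatic progenitors grown from stem cells. They can display both accepted identity markers and still yield hardly any insulin-producing cells, possibly because they have been partly steered towards intestine. A protocol can only be approved on its final yield.

Then there are fly larvae short of moulting hormone. Extra dietary cholesterol can get them through one moult, probably by feeding what enzyme activity remains. It looks as though a supply problem has been cured, yet the whole pathway is weak and they stall again. In both cases, the test asks less than the real job does.

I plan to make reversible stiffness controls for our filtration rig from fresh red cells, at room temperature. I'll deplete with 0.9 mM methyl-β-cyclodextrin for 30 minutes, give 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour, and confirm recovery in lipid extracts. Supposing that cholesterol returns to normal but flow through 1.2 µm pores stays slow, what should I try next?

My extract is another easy checkpoint, and those flatter a recovery whenever something further is required. Normal content corresponds to the identity markers or the single moult, while I need a working membrane. Trusting it, I could spend weeks repairing a sound rig.

What the analogies can't supply is a fact about red cells: this add-back restores total cholesterol while the cholesterol-rich domains at the rim stay missing and filterability stays poor. The causal link is unproven.

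So imaging comes next. I'll label live untreated, depleted and repleted cells with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), then count rim and central domains separately by confocal microscopy. Other regimens might do better, but I'll accept one only if content, domain number and the share at the rim all match untreated cells.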